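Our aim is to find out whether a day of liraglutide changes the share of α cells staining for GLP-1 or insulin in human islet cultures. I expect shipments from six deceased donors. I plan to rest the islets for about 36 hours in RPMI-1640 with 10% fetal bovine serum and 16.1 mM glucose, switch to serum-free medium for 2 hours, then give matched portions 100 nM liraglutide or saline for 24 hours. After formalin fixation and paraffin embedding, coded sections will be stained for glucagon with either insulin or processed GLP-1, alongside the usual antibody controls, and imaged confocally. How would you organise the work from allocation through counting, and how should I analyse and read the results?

I'm measuring antibody signal within a glucagon-positive cell outline, so I first ask what would appear if liraglutide did nothing. I'd still expect some GLP-1-positive α cells and occasional insulin-positive ones. Isolation, shipment and 16.1 mM glucose may all raise that baseline, but matched portions share those exposures. They would hide an effect mainly if positivity approached a ceiling, which is unlikely for insulin and can be checked for GLP-1 in the saline arm.

Could the antibody see liraglutide itself? An antibody specific for amidated GLP-1 should not, although an N-terminal one could. Washing and the scarcity of receptors on α cells make substantial interference unlikely, but I'd check the epitope. Overlapping α and β cells could also imitate double staining, so I'd require both signals around one nucleus through consecutive optical planes.

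I would divide each donor's rested islets into portions of similar size distribution, randomise treatment, and fix a baseline portion if material allows. Both arms would share medium, embedding, staining runs and microscope settings. Using coded sections spaced to avoid recounting cells, I'd sample islets systematically, set thresholds from the controls, and count roughly 500 to 1,000 α cells per arm and stain, with more if insulin-positive cells are very rare.

For each marker, I'd divide double-positive cells by all glucagon-positive cells, then report the six paired donor differences with their mean and confidence interval. A binomial mixed model allowing the treatment effect to vary by donor is an alternative. The design is sound, and a consistent difference would mean that liraglutide changes the share staining under these high-glucose culture conditions. I'd check α-cell abundance for selective loss, avoid treating co-staining as proof of conversion into β cells, and read a wide interval around zero as inconclusive.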